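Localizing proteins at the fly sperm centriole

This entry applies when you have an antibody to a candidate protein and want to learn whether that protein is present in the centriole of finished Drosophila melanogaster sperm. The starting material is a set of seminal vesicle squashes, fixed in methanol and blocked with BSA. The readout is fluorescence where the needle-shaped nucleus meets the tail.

1. Detect mammalian primaries with an alpaca VHH or chicken IgY conjugate. Ordinary goat and donkey IgG usually binds this junction unaided and imitates a positive result.
2. For chicken primaries, use anti-IgY VHH or attach dye directly, because goat anti-chicken is itself IgG. Direct labeling is dimmer, and its benefit here is inferred.
3. Prepare a secondary-only slide for every conjugate, since few of the alternatives have been validated. For directly labeled IgY, substitute nonimmune IgY of equal concentration and dye load.
4. Apply the fluorescent reagent overnight at 4 °C. To clear unbound material, wash three times for five minutes in PBS with 0.1% Triton X-100, then three times in PBS. Stain DNA and mount.
5. Judge background on mature sperm at the experimental settings, and accept only a blank nuclear base. Younger cells can stay dark with a reagent that fails on sperm.
6. Pair any mammalian primary with matched nonimmune IgG, as it may also adhere.
7. Verify positives using target-deficient sperm or a fluorescent fusion. Marker overlap is insufficient, because the false signal partly overlaps the centriole too.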